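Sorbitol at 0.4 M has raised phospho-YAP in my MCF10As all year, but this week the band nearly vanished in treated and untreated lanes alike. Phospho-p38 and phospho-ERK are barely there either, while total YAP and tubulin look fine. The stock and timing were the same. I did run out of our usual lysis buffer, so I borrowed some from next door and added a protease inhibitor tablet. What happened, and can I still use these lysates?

The borrowed buffer almost certainly lacked phosphatase inhibitors, and a standard protease tablet doesn't supply them. Phosphatases keep working after lysis, which explains why three phospho signals disappeared together while total YAP and tubulin survived.

You can't use these lysates for phosphorylation measurements, and adding inhibitors now won't restore the signal. Don't quantify the faint bands, since the loss may be uneven. The samples are still fine for total protein levels, though YAP may run slightly faster.

For the repeat, remake your usual buffer or add a phosphatase inhibitor cocktail such as PhosSTOP just before use. A homemade mix of 10 to 50 mM sodium fluoride, 10 mM beta-glycerophosphate, 2.5 mM sodium pyrophosphate and 1 mM activated orthovanadate also works. Keep the protease tablet and work on ice. If you have no inhibitors handy, scrape the cells straight into hot SDS sample buffer, heat at 95°C for five minutes and sonicate briefly. Load by equal cell number, since that buffer interferes with ordinary protein assays.

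Run an old, good sorbitol lysate alongside if you have one. If that also comes up blank, look at shared blotting reagents, especially the secondary if all three phospho antibodies are rabbit and the two that worked are mouse.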